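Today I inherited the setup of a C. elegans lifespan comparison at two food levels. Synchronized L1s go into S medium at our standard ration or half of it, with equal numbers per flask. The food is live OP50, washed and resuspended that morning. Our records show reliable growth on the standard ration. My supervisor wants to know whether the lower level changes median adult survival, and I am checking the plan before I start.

Could halving the food keep these larvae from growing up? That is a concern with heat-killed bacteria, where an adequate ration may sit so near the minimum that a twofold cut causes dauer arrest. Our OP50 is alive, so there is no heating loss to consider, and live food generally leaves far more room for dilution than I need.

I will seed both groups at L1 as written, maintain their food levels, note when they reach adulthood as I always do, and compare the survival curves.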